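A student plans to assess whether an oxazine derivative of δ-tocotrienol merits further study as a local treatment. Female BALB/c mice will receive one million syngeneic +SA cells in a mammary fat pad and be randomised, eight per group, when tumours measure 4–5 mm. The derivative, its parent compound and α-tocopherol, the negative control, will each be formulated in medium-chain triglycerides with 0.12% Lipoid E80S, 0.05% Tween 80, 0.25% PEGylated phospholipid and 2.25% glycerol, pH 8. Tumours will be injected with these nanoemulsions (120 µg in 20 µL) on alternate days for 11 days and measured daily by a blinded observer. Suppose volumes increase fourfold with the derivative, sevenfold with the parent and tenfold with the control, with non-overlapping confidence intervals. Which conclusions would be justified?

Let's first picture the injections. A 4–5 mm tumour holds roughly 30–65 µL, so 20 µL is a substantial addition, given about six times. Needle damage, pressure, oil and surfactant could all alter growth or cause swelling. Might that distort our baseline?

We need to ask whether it would differ between groups. All three receive the same formulation, volume and schedule, so those effects are shared. To manufacture the ranking, the procedure would have to affect the arms very differently, and nothing here suggests that. The control tumours also grow tenfold, so the injections clearly permit vigorous growth.

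What about α-tocopherol itself, the one ingredient unique to the control? It would have to boost final volume two-and-a-half-fold to explain the whole gap with the derivative. That is implausible for a compound with generally little effect on tumour growth. Even then, it couldn't explain why the derivative beats its parent, since that comparison doesn't involve the control. An untreated arm would tell us what the injections do, but we don't need it to rank these treatments.

We can therefore conclude that both tocotrienols slow growth relative to the α-tocopherol emulsion, and that the derivative does better at the same mass dose. Final volumes are about 60% below control with the derivative and 30% below with the parent, putting the derivative about 43% below its parent. These tumours still grow, so we are claiming inhibition over 11 days of local dosing in this model, without establishing regression, mechanism or systemic efficacy. The derivative merits further study as a local treatment.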